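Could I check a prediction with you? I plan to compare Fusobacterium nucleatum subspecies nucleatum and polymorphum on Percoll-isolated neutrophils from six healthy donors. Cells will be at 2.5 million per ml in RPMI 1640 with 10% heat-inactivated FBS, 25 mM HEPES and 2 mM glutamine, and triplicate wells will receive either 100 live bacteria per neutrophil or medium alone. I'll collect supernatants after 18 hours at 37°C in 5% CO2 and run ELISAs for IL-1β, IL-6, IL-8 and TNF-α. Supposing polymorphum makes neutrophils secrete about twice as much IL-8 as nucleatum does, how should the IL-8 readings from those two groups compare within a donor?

Let's write the 18-hour reading as IL-8 released minus IL-8 lost. Within a donor, we share the neutrophil preparation, medium and standard curve, so we only need to worry about things the two subspecies do differently.

Could one degrade IL-8 faster? That would not cancel, but to erase a twofold difference, polymorphum would have to halve recovery relative to nucleatum. F. nucleatum is only weakly proteolytic compared with organisms such as Porphyromonas gingivalis, these anaerobes should grow little in an aerated incubator, and 10% serum supplies abundant competing protein and some protease inhibitors. A loss that large is unlikely.

Could one kill neutrophils sooner? At 100 bacteria per cell, survival may differ, but that would mainly help explain the difference in secretion we have already assumed. Resting neutrophils store little IL-8 compared with what they make after stimulation, so leakage of those stores should barely move our ratio.

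We should therefore expect polymorphum wells to read about twice as high as nucleatum wells within each donor, even though absolute levels vary between donors. The medium-only background should be comparatively small, and we should dilute the supernatants into the ELISA's working range so that saturation does not compress the difference.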